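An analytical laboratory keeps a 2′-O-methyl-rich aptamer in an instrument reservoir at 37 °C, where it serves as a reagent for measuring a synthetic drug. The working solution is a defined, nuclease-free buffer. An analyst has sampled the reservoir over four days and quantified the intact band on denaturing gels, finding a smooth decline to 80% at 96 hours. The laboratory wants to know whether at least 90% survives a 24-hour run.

Suppose each strand breaks at a constant rate k. The intact fraction is then exp(−kt), where k sums chemical and nuclease-driven cleavage. In human serum, the nuclease term can vary more than tenfold between sources, which calls for several sera, early sampling and a clinically validated comparator.

This reservoir contains no nucleases, so that term vanishes. The buffer and temperature set the remainder, making one curve and a fixed limit appropriate. Thus k = −ln(0.80)/96, or about 0.0023 per hour, and exp(−24k) is about 0.95. The reagent passes.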